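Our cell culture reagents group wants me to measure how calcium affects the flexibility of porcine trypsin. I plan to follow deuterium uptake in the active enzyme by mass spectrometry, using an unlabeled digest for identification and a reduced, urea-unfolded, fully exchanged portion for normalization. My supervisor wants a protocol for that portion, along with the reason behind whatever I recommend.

I will recommend splitting the portion between a tube containing a trypsin active-site inhibitor and a solvent-matched tube. Both get identical deuteration and quenching, and both are compared with the unlabeled digest. I will note whether missing peptides contain lysine or arginine, after which trypsin cuts.

My reason is that a peptide lost from a sole control cannot be normalized. Human prolyl oligopeptidase loses peptides containing its own target residues, proline and alanine, in 6 M guanidine. I should tell my supervisor that this rests on a passing mention. Self-digestion is only a candidate explanation: the residues fit, but that enzyme prefers short substrates, and neither aggregation nor different pepsin cleavage has been ruled out. Nor is this loss established for trypsin or urea, so my tubes must show whether it occurs and whether inhibition helps.

Inhibiting everything is unwise because a covalent inhibitor can leave the catalytic peptide undetected.

I will use the uninhibited values wherever they exist, especially for that peptide, and add any that the inhibitor rescues. For remaining gaps, I will recheck inhibition and handling and compare calcium states uncorrected.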